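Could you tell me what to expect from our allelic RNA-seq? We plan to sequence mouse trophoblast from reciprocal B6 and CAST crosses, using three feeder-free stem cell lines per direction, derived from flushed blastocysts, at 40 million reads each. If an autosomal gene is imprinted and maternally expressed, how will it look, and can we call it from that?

Expect mostly B6 reads when the mother is B6, and mostly CAST when she is CAST. Before trusting that pattern, though, I would ask what else a pooled extract contains, since anything attached gets credited to the cells of interest. In flow cytometry, cells merely coated with a secreted protein can pass for its makers.

In dissected placenta, maternal cells touching invasive trophoblast probably cause such false calls. Their specialized transcripts enter the fetal sample but are diluted in bulk decidua, so correcting against decidua can miss them.

That requires uterine cells, and your lines come from embryos that never implanted. Every read is from the embryo's genome, so score as usual, with no decidual subtraction. Take the B6 share when maternally inherited minus its share when paternally inherited, and call imprinting in these lines where the bias is significant, replicated and at least 0.4.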